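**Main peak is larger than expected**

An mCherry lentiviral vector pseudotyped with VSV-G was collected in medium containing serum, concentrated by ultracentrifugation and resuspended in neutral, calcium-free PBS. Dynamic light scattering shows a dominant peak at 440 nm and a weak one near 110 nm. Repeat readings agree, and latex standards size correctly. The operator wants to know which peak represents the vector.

Both probably do. When serum protein is scarce relative to virus, these virions can form 400-500 nm clusters despite their negative charge. Dilution in PBS will not reliably separate them, and filtering the sample removes vector. For routine sizing, filter only the buffer.

1. Run the vector, diluent and an identically processed mock harvest at the same attenuation and measurement position. Inspect correlation curves alongside histograms to see what the background contributes.
2. Calculate R = aggregate peak intensity / free-virus peak intensity. This is not a particle count ratio, because large objects scatter disproportionately.
3. Perform the key test by titrating serum, for example from none to 10%, into several vector dilutions. Count carried-over serum and keep pH below 7.4. Expect R to fall severalfold or more, with dispersed particles near 60-100 nm. Serum per virion is what matters, so a concentrated stock may remain clustered at 10%.
4. Confirm dispersal by passing test aliquots through a 0.2 µm filter. Serum adds peaks near 10 and 60 nm and can lower R by itself. Dispersed vector keeps its signal, whereas clustered vector loses the large peak and may lose about half its p24.
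5. Treat an aliquot with anti-VSV-G antibody and magnetic beads, alongside a beads-only control. Specific loss of the large peak shows that it contains envelope-bearing material.
6. If a single 200 nm peak appears and the free-protein peak vanishes, suspect serum with calcium above about pH 7.4. This takes hours at 2 mM calcium but is rapid near 6 mM. Check whether EDTA prevents it, and include virus-free medium, which also aggregates.

Match serum, pH, calcium and standing time between batches, and test transduction before discarding anything. These approximate sizes come from one laboratory. Chromatographically purified or stabilized vector may differ, and serum may not disperse vector with a high-mannose envelope.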